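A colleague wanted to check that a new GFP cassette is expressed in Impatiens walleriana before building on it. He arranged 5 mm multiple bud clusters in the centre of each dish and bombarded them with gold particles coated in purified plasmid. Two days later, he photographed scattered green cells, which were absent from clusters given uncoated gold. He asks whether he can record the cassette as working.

Two days would be too short if these clusters were receiving DNA from Agrobacterium. That route takes six or seven days of co-culture, on almost dry paper to limit bacterial growth. Here the DNA arrived on gold particles, so there is no bacterial contact to prolong, and two days is a normal time to look for transient expression.

His reading is sound. He should count fluorescent spots per dish, compare them with the control at identical camera settings, and record the cassette as transiently active. Stable integration remains a separate question.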